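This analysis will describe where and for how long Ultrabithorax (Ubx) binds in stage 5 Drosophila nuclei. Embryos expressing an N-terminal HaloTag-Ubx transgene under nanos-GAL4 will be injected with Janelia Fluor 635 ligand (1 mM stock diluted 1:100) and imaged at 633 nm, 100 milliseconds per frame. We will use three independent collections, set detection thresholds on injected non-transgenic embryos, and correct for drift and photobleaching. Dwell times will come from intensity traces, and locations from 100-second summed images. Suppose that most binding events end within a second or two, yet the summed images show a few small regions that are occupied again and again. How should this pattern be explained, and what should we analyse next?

We will read this pattern as brief Ubx binding that recurs in favoured nuclear regions, and next test whether those regions gain their signal through more frequent arrivals, longer stays or both.

A summed image reports total occupancy, so fifty one-second visits can look like one molecule staying for fifty seconds. The traces distinguish these cases, because repeated appearances and disappearances indicate turnover. At 100 milliseconds per frame, freely diffusing molecules blur into the background, while one-second events span about ten frames. Stationary dye deposits are an unlikely explanation, since the ligand fluoresces weakly until it binds HaloTag and thresholds come from injected non-transgenic embryos.

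We will therefore compare arrival rates per unit area and bleaching-corrected dwell times inside and outside the regions, using embryos as replicates. Randomising event positions within each nucleus will show how much recurrence chance would produce. More arrivals with similar dwell times would point to clustered binding sites or locally concentrated Ubx, whereas longer stays would suggest stabilised binding. A DNA-binding-defective homeodomain mutant will then test whether the regions depend on DNA recognition.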